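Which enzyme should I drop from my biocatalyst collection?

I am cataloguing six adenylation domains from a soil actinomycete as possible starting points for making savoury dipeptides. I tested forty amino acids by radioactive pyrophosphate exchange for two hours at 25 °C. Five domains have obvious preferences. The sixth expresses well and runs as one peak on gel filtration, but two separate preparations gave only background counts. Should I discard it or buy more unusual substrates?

Keep it, and try the same forty compounds by hydroxylamine trapping first. Radioactivity reaches ATP only through the reverse of adenylation, so an enzyme with an effectively one-way reaction looks dead even when you give it the right substrate. Hydroxylamine captures the adenylate without any need for reversal.

Evidence for this blind spot is limited and comes from fungal work, with irreversibility inferred. Trapping also uses more enzyme and time, so a hit will show activity without proving why exchange missed it.

1. For each compound, prepare 300 µL with 10 µM domain, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, everything at pH 8. Include a no-enzyme partner for each, plus a reaction without amino acid.
2. Leave them at 30 °C for 16 hours.
3. Mix in an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuge and measure the supernatant at 540 nm, where the iron-hydroxamate complex absorbs.
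4. Subtract each partner's reading. Compounds that are already hydroxamates bind iron unaided and are better examined by exchange or mass spectrometry.
5. Score each as 100 × net signal / highest net signal. Your candidate is the top scorer, provided it clearly beats the reaction without amino acid. Separate near ties by initial rates.
6. Incubate a construct containing the matching phosphopantetheinylated thiolation domain with the candidate, ATP and magnesium, then measure its intact mass. It should gain n × (amino acid mass − 18.01 Da) for n residues. Some domains attach several when substrate is plentiful, so use about two equivalents each of amino acid and ATP to see single loading.

Your other five enzymes need no rescreen. Only if the sixth fails both assays should you buy more substrates or investigate folding and boundaries. Including the upstream condensation domain may then help stability.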